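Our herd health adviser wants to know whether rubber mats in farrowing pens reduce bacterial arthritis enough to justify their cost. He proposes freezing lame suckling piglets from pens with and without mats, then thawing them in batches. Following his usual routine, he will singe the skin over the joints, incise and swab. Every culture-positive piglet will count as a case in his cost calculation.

His case counts would be unreliable, and so would the estimated savings. Singeing alone leaves mixed flora in around two thirds of joint swabs from thawed piglets, and even joints that look normal frequently yield growth. In both groups, he should treat the skin with 70% alcohol, follow with 2–4 seconds of flame, and swab the synovial membrane through a sterile incision. That about halves the mixed results, although close to a third will remain. He should cost the mats using only cases in which joint lesions accompany convincing growth, judged by purity and amount.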